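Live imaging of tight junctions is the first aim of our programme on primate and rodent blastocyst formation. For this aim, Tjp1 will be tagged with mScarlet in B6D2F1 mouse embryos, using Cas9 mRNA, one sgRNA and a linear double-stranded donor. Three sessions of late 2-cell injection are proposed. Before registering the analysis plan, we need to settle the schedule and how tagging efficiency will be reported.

The proposed schedule stands. Waiting for cleavage becomes a liability when mouse timing is carried into cynomolgus embryos, where limited evidence favours zygotes. All embryos in this aim are mice, for which the late 2-cell window roughly doubles knock-in relative to zygote injection. Both blastomeres will therefore be injected 45–48 hours after hCG. Efficiency will be reported for each session as mScarlet-positive blastocysts divided by all embryos injected, and correct insertion will be verified by sequencing the two junctions.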